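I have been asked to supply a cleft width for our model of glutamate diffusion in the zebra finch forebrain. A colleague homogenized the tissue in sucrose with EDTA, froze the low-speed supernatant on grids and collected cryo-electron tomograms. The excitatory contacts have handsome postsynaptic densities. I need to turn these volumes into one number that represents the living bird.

Before averaging, I need to trace each postsynaptic membrane. Where only an open patch remains, the cleft can be about 30% too wide, roughly 40 nm instead of 31, however good the density looks. Terminals facing a sealed compartment tend to stay near intact spacing. I will therefore measure the two kinds separately within each preparation, with the sealed ones as my internal control. The evidence is thin and comes from rats, so I will check the sealed value against intact finch synapses before it enters the model.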